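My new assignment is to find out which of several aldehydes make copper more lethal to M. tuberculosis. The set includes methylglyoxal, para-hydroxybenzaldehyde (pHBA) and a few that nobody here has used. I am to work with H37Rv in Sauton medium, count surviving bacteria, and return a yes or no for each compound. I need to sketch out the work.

My instinct is to treat every tube alike, but no single timetable suits even the two compounds I know. Methylglyoxal strongly increases killing when it arrives with copper. pHBA increases killing when it arrives a day before. People who have swapped them find more survivors with early methylglyoxal, and seemingly less killing with simultaneous pHBA, though that comes from practice and not from a measured parallel test. Uniform handling could make me write "no" beside a sensitizer.

Early methylglyoxal might switch on defenses, or it might form something in the medium that binds copper. I don't need to settle that to plan the work.

First, I will find a dose of each aldehyde that does no harm alone, so that extra deaths mean sensitization.

Second, I will fix the known schedules. pHBA goes in at 1.2 mM, 24 hours ahead. Methylglyoxal gets diluted fresh and goes in with the copper.

Third, and most important for the unknowns, I will split one culture for each compound. One part gets aldehyde 24 hours early, and the other gets it with copper. Both get their copper at the same time.

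Fourth, I will cover several copper concentrations. Susceptibility wanders between runs, and I need at least one that kills only part of the population. Each timing also gets untreated, copper-only and aldehyde-only tubes.

Fifth, I will plate after 10 days at 37°C, compare each combination with its own copper control, and repeat independently.

If one timing gives fewer survivors than copper alone, I will keep it. If both do, either will serve. If neither does, I will make sure the copper controls are countable and explore dose and lead time before writing "no."

My results table will have two columns for every new aldehyde, and I will put the schedule beside every "yes."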